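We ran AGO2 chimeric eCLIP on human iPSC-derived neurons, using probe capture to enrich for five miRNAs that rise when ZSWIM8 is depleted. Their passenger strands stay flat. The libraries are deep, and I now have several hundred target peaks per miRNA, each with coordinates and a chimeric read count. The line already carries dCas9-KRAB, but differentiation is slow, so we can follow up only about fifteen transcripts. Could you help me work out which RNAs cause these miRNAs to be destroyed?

Your chimeras, like those from CLASH, establish where a miRNA binds. Their counts reflect expression, binding and ligation efficiency, so the tallest peaks are mostly ordinary targets. Degradation usually needs extensive pairing to the miRNA's 3′ region, which changes AGO's conformation. Keep weakly covered peaks and select on that pairing.

1. Extend each peak about 10 nucleotides upstream and predict its duplex with the miRNA.
2. Require a perfect 6mer, 7mer-A1, 7mer-m8 or 8mer seed match in either UTR or a noncoding RNA, even a mostly nuclear one.
3. Reject duplexes with more than seven consecutive mismatches after the seed, and require at least six consecutive pairs within the miRNA's last 13 nucleotides.
4. Require positive vertebrate phyloP scores for both the seed match and the 3′-pairing segment.
5. Use RNAhybrid to calculate the minimum free energy between the site and the miRNA's 3′ region alone. Sort with the most negative first. Omitting the seed stops a strong seed match from masking weak 3′ pairing.

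Results differ between laboratories, so check that known triggers, such as CYRANO for miR-7, rank near the top if you captured their miRNAs. That check is partly circular, because known triggers shaped the filters.

Take about three candidates per miRNA, confirming expression and ZSWIM8-dependent turnover in neurons of the age you will test. Count a CRISPRi hit only when two guides raise the miRNA without raising its passenger strand. Then delete the endogenous site, since many knockdown hits can fail here, and compare the deletion with and without ZSWIM8. A remaining response to ZSWIM8 loss suggests another trigger and calls for combined deletions.

Expect few confirmations. If you get none, consider redundancy, incomplete knockdown and cell-type differences before relaxing the filters, which miss unconserved triggers and those with little 3′ pairing.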